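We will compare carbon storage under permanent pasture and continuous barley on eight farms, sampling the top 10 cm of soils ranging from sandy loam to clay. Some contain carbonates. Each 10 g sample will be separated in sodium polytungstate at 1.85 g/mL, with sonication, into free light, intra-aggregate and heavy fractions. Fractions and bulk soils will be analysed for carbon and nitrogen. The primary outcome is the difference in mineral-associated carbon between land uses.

Carbon will be measured on unwashed heavy fractions. In soils like these, three water washes remove about a tenth of total organic carbon, ranging from almost nothing to a fifth. Because the loss depends on the soil, uniform washing could enlarge or hide a land-use difference.

1. We will assay the reagent powder for carbon and nitrogen, since residue will remain in the samples. If it contains nitrogen, we will first try a low-nitrogen grade. The operator will confirm that the analyser tolerates the salt.
2. We will record each starting dry mass and use polytungstate throughout. At equal sonication energy, sodium iodide gives less intra-aggregate and more mineral-associated carbon, so the two cannot be swapped.
3. After collecting the light fractions, we will draw off the remaining liquid, then dry, weigh and homogenise the heavy fraction with its salt.
4. Carbonates will be removed by acid fumigation in a fume hood.
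5. Each pool will be calculated as carbon concentration × fraction mass ÷ starting dry soil mass. Both heavy-fraction measurements will include the salt, which cancels its dilution.
6. Carbon recovery will be the sum of the pools divided by bulk organic carbon. We expect somewhat less than 100%.
7. Nitrogen recovery will be calculated separately, even if the reagent is clean. Omitting washes does not fix a nitrogen budget. Reagent nitrogen can push recovery far above 100%, and a value near 100% can conceal contamination offset by losses.
8. Any analysis requiring salt-free material will receive a separate washed portion.

We would adopt washing for a soil only if washed and unwashed replicates ruled out a loss large enough to matter. A non-significant difference would not suffice, since a few replicates can miss a loss of a tenth. The primary analysis will therefore use pasture-minus-barley differences in unwashed mineral-associated carbon, paired by farm.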